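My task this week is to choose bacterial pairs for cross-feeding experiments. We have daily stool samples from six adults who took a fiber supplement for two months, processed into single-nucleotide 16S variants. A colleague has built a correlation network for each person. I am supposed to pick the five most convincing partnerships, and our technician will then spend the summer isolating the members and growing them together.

Before ranking edges, I need to know that each joins two organisms. My strongest could be two 16S copies in one cell, and we would spend months chasing a nonexistent partner. Collapsing every flat-ratio pair could erase the tightly coupled cross-feeders we want. Nor does an autocorrelated ratio guarantee two partners, since strains with different copy proportions can produce it.

For edges that hold within a person in both counts and proportions, I will classify both ends against a gut reference and align them. Above all, I will search both against whole genomes from both taxa and their relatives, comparing full-length hits genome by genome.

An edge qualifies when its ends fit different taxa and cross-match far outside the variation among copies, typically up to about 1%. Tightly covarying ends found exactly at separate loci in one genome become one node, provided read ratios roughly fit copy numbers and neither flourishes alone. Near-identical ends never found together remain uncertain, because assemblies miss copies, so I will rank with and without merging them.

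I do not know how often this misclassifies pairs, so we will sequence our isolates. Coculture can then test whether they interact.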